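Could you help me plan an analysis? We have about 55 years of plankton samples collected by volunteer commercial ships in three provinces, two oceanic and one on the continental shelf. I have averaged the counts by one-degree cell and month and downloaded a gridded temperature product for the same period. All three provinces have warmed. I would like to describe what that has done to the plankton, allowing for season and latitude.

First establish whether your samples experienced that warming. In open-ocean records, sampled water can cool while its province warms, despite adjustment for season and latitude. As an illustration, an eight-degree shift in longitude toward colder water, at 0.1°C per degree over 55 years, contributes about −0.015°C per year. That is enough to cancel a typical warming trend.

Work through each province separately.

1. Make two datasets from your temperature product. One contains every cell and month. The other contains only those with plankton samples, using your one-degree bins and the weights of your biological analysis. If large areas are icebound or far from any route, trim the province and your claims accordingly.

2. Fit both with temperature = month effect + a × centered latitude + b × year + error.

3. Put the two estimates of b and their intervals side by side. This is the decisive step. Examine monthly means as a separate matter, because samples can run a couple of degrees cold with the right trend, or reproduce the seasons with the wrong one.

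4. If the slopes differ, split every sampled temperature into the long-term mean for that cell and calendar month, plus an anomaly. Refit each part. Any trend in the long-term means comes entirely from sampling, while the anomaly trend estimates local warming. Also plot longitude against year and refit using cells sampled throughout. Do this even if your counts show no longitudinal pattern.

5. If disagreement persists, present the plankton trends as applying to the sampled locations. Attributing them to regional warming would take further evidence, since the ships may also have encountered different communities.

Your shelf province may well pass, but test it too. The evidence behind this advice is narrow, route drift has not been isolated as the cause, and step 4 is a suggested diagnostic.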